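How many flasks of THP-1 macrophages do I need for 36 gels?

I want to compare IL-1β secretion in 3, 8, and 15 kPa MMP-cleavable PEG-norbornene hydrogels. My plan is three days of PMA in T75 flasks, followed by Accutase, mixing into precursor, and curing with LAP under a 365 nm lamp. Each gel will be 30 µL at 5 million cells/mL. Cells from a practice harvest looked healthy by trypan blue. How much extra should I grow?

You need 5.4 million cells plus spares for pipetting and controls, but take them straight from suspension culture and differentiate them inside the gels. THP-1 cells that are already macrophages can die after a cure that monocytes handle well. Radical sensitivity is the suspected reason, and trypan blue before casting cannot reveal it.

Cure the untreated cells in precursor containing 2 mM LAP at 10 mW/cm² for two minutes. Then incubate each gel for 72 hours in 500 µL of RPMI containing 10% serum and 200 nM PMA. Wash twice or more and switch to PMA-free medium before stimulating.

Support for this order comes from a soft gel, and experience elsewhere is mixed, so check all three stiffnesses yourself. Take live/dead confocal stacks on days 1, 3, and 7. Digest spare gels with collagenase and compare CD11b and CD68 against untreated encapsulated cells and macrophages made on plastic. Finally, normalize IL-1β to viable cell number. Unequal survival or differentiation could otherwise look like a stiffness effect.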